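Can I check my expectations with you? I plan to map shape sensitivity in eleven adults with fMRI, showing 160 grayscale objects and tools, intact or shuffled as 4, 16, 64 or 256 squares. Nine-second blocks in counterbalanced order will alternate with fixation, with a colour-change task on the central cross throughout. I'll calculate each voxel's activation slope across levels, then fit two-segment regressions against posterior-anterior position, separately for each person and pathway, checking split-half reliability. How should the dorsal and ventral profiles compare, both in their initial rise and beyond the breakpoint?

I first think about what grid scrambling was built for, which is separating object-selective cortex from early visual cortex using pictures of recognisable things. It relies on those pictures having a coherent global form that shuffling destroys. Your grayscale objects and tools have that, and parietal cortex also responds to their form, even during a fixation task.

My main hesitation is that shuffling adds edges and high spatial frequencies. Early visual cortex may therefore prefer the scrambled images, giving negative sensitivity and steepening the initial rise. But to produce the whole profile, edges would also have to explain a strong preference for intact objects in lateral occipital and posterior parietal cortex, followed by its weakening further forward. Added edges alone don't readily do that. I'd expect them to affect the starting value and perhaps nudge the breakpoint, while leaving the overall pattern intact.

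I also wonder about weaker anterior responses, since a raw slope shrinks with response amplitude. That could contribute to a decline, so I'd describe it as reduced modulation by scrambling, without inferring that those regions lack shape information. Your split-half check will show whether the profile is stable.

Taking positive values to mean a preference for intact images, I expect broadly similar profiles in both pathways. Sensitivity should rise from near zero or negative values in early visual cortex, peak around lateral and ventral occipitotemporal cortex and the posterior intraparietal region, and then decline anteriorly. The ventral peak may be higher, but I'd expect a positive first segment and a negative second segment in both.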